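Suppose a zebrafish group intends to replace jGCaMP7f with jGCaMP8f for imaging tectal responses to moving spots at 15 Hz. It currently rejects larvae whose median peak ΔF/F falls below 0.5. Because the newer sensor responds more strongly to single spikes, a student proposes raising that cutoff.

**1. Does the student's reasoning hold?**

No. In mouse visual cortex at 30 Hz, 8f gives larger single-spike responses than 7f but smaller grating peaks.

**2. Should the group borrow the mouse ratio instead?**

No. The ranking reverses in non-spiking fly L2 neurons imaged at high speed, so treat the zebrafish ratio as unknown.

**3. How should it set the cutoff?**

Record healthy 8f larvae with the same spots at 15 Hz. Keeping the analysis unchanged, calculate each larva's median of preferred-stimulus peaks, and set the cutoff from that control range.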